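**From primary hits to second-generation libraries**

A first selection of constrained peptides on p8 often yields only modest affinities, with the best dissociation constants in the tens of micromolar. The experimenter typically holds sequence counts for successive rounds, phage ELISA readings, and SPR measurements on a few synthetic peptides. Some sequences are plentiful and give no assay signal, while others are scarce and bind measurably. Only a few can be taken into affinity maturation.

Choose the best confirmed binder and, provisionally, any clone that rose early and took over the pool, even if both assays were negative. Dismissing that clone as a fast grower is risky. Successive avid selections can reveal binding that neither assay detects, and a poor starter may have the most room to improve. Evidence for this is limited and gives no success rate, so examine each candidate.

First titrate its phage to a usable signal and add a confirmed peptide as competitor. Inhibition points to a shared site, while no inhibition leaves another site possible. Next, substitute NNK at each non-cysteine position singly, pool the variants, and sequence before and after about two rounds. Conserved residues may serve binding or folding, and preferences in loops never varied suggest extra contacts. Discard candidates that behave identically without target.

Then randomize each previously unvaried loop in its own library, leaving the original binding loops intact. Remain on p8, since weak binders can vanish without avidity. Finally, move about ten improved clones to p3 and continue with those exceeding twice ELISA background.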